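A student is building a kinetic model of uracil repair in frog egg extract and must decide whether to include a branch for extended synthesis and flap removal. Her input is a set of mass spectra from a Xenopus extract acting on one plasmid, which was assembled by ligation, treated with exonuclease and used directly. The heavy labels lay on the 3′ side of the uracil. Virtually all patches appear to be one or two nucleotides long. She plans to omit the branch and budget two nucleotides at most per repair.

**1. Do the spectra justify omitting the branch?**

They do not. Her ligated plasmid was relaxed, a state that largely conceals longer patches in this extract. Starting from negatively supercoiled DNA, well over half of repairs may exceed two nucleotides. Her model would turn a feature of the substrate into a limit of the enzymes.

**2. What should she measure before deciding?**

She should supercoil half the plasmid using gyrase and ATP for about three hours at 37°C, mock-treating the remainder. After phenol extraction and precipitation of both, she should verify supercoiling on a chloroquine gel and assay them together. This also tests an effect that still rests on little evidence. She should add a GC-poor downstream sequence, which may lengthen patches, and a separate 5′-labeled substrate to detect upstream replacement.

**3. How should she calculate nucleotide use?**

For each condition, she should multiply each length by its fraction of repair products and sum, then add the mean upstream replacement. Complete label loss makes this a lower bound. She should keep separate parameters for each topology, since neither is proven to represent chromatin better.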